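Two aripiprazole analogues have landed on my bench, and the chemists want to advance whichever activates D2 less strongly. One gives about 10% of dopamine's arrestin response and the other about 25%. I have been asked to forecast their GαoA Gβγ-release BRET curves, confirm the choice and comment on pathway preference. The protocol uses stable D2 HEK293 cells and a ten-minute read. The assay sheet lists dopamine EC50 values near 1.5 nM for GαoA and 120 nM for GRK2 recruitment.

My first thought was to forecast plateaus of 35% and 60%, but that eightyfold gap in dopamine potency changes things. It implies enough receptor reserve for either analogue to saturate the GαoA sensor. My forecast is therefore 95-100% for both, and I should not choose between them on a few points of height.

The arithmetic explains why. At unit slope, an agonist with efficacy τ reaches τ/(1 + τ) of the system maximum. Values of 20 and 50 give about 95% and 98%, which ordinary scatter would blur.

First, I will check the forecast, since experience elsewhere is mixed and sparse receptors, shorter incubations or native tissue can leave responses partial. Both analogues, dopamine and aripiprazole get curves extending to about 10 µM, with freely fitted maxima. The analogues should gain less potency over recruitment assays than dopamine does. Low nanomolar dopamine potency and a full aripiprazole response would confirm that these plateaus cannot settle the choice.

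Second, I will base the choice on Gαi1 and arrestin maxima, where lower amplification leaves room for differences. Every read will be at ten minutes to limit kinetic artefacts, and GRK2 must be matched because it changes the arrestin response considerably.

Third, I will run a global operational fit for each pathway, using Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. A denotes concentration and KA the functional dissociation constant, with system maximum Em and slope n common to all ligands. I will calculate Δlog(τ/KA) as analogue minus dopamine, then compare it between pathways.

I will report bias only for a significant difference, and say whether it holds with both GαoA and Gαi1. An undetectable response permits no estimate. The chemists should also hear that full G protein activation with little arrestin recruitment is compatible with no bias at all.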